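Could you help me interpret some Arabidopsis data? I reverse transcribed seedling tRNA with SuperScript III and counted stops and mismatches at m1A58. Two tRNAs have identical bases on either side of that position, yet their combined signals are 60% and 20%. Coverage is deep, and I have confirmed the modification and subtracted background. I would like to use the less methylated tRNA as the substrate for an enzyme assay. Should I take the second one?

Reverse transcriptase sometimes copies m1A as ordinary A, and how often differs between sites, even with identical neighbours. Your signals are therefore minimums, assuming stopped and full-length cDNAs are recovered equally. The second tRNA could be less, equally or more methylated.

Before choosing, purify each tRNA from the sequenced preparation and isolate the fragment carrying only that m1A. Run nucleoside LC-MS with an isotope-labelled standard, multiply m1A/A by the fragment's adenosine count, and compare those occupancies. Matching synthetic oligonucleotides cannot replace this, because their response may not transfer to native tRNA.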